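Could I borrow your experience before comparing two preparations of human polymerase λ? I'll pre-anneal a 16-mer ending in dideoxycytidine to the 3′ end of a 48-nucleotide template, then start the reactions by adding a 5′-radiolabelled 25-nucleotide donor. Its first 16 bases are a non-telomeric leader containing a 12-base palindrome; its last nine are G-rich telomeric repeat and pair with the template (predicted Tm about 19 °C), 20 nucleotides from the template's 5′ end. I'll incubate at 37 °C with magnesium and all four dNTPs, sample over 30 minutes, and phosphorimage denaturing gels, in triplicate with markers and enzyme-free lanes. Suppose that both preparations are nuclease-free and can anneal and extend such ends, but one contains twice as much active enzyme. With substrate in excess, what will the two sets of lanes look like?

I first work out the intended product. The donor pairs with 20 template bases left to copy, so it can grow from 25 to 45 nucleotides. The dideoxy 16-mer is blocked and unlabelled. Nine base pairs will be transient at 37 °C, but both enzymes can use such ends, and each addition stabilises the pairing.

Could the donor prime itself? The palindrome can form a hairpin or dimer, but either leaves the telomeric 3′ tail unpaired, with no recessed end to extend. That G-rich tail has little complementarity to itself. Untemplated addition by polymerase λ is weak in magnesium and might add a base or two, far short of mimicking 20 copied bases. A template-free reaction would show that background.

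I therefore expect both sets of lanes to show a strong 25-nucleotide donor band and a ladder growing over time towards 45, with intermediates because the polymerase is fairly distributive, and perhaps a faint 46 band. Enzyme-free lanes should show only donor. The preparation with twice the active enzyme should extend roughly twice as much donor at early times, resembling the weaker one at double the incubation. I would compare initial slopes of total extended product, since the full-length band alone needn't scale twofold.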